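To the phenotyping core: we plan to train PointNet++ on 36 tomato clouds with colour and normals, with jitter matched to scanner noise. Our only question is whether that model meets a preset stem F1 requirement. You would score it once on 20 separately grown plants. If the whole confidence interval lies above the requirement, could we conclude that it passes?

Contamination of the test set is no concern, since those plants are grown separately and scored once.

Mild, lifelike perturbation of a few examples can leave a model short of its potential, probably because it can still learn them by rote. In tomato, jitter heavy enough to erase organ shapes can give appreciably better stem scores than scanner-level noise, and that may well be true of yours.

It would affect your conclusion if you were claiming the best attainable score, or interpreting a failure. You are asking only whether this model clears a fixed bar, and the existence of a better one cannot undo that.

So yes, it would pass for plants like those tested. Train as planned and send us the weights.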